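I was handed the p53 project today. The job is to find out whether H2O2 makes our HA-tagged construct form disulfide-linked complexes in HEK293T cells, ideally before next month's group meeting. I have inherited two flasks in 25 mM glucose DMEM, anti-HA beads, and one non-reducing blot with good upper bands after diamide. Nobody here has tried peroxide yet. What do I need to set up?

First I'll move cells into 5.6 mM glucose DMEM, and I'll keep them in it when adding peroxide. In their present medium I could see almost nothing, whereas low glucose should give bands approaching diamide's. Dosing in PBS won't be a shortcut, probably because well-fed cells retain enough NADPH to clear the disulfides. Adaptation time is unsettled, so I'll try overnight and several days. The evidence is thin enough that I'll keep a high-glucose set alongside, with untreated dishes in each medium, before trusting any negative.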